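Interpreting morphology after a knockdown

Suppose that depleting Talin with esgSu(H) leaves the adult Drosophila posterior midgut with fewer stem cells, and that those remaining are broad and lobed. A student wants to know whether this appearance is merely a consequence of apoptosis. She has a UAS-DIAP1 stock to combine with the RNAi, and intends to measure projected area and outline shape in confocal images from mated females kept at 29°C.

The readouts here are size and shape, and the transgene chosen to block death is not neutral for them. Expressed alone in these stem cells, DIAP1 makes large cells several times more common without changing cell number. Larger cells also have more convoluted outlines, with or without DIAP1. Cells carrying both transgenes can thus differ from ordinary controls even if the knockdown's own effect has gone. The enlargement is known for one DIAP1 line, so the student must measure the baseline for hers.

1. Prepare four genotypes: driver only, knockdown, DIAP1 only, and knockdown with DIAP1. The DIAP1-only group is the essential addition, and must use the same line and driver as the combination.

2. Match the flies for age, and induce and image them side by side.

3. Compare cell areas in the DIAP1-only and driver-only groups. A greater proportion of large cells means that the line shifts the baseline.

4. Establish the knockdown's own phenotype against driver-only controls.

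5. Test persistence by comparing knockdown with DIAP1 against DIAP1 only. Further enlargement supports persistence. Similar enlargement is inconclusive, since it could arise either if the phenotype persisted or if DIAP1 removed it and substituted its own.

6. Compare outlines among cells of similar size, so that a size shift is less easily mistaken for a shape defect or a rescue. One usable subset is cells above 50 µm² in projected area, though it does not guarantee equal sizes and will contain few driver-only cells.

7. Report the all-cell comparison as well, because selection by size can remove part of a real phenotype.

A rescue of stem cell number can be read in the ordinary way when DIAP1 alone leaves the count unchanged. For breadth and lobing, base the verdict on the comparison between the two DIAP1 groups.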